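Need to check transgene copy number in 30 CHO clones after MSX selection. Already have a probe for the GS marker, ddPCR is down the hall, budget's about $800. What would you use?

I'd use ddPCR, duplexing your GS probe with a reference in the other channel. It resolves high copy numbers better than qPCR and needs no standard curve.

First check whether the probe also detects endogenous hamster Glul. An assay spanning a cDNA exon junction or vector boundary helps avoid that. Run untransfected host DNA either way and subtract any background copies. COG1 is a commonly used CHO reference, but CHO is aneuploid, so report copies per reference copy and check finalists against a second locus.

Digest the DNA with an enzyme that cuts within the vector but outside both amplicons, because tandem copies otherwise share a droplet and are undercounted. Start with 10 to 20 ng per 20 µL reaction, 900 nM primers, 250 nM probes and annealing at 60 °C. Aim for over 10,000 droplets, and dilute any sample that leaves few negatives.

Duplicates plus host and no-template controls come to about 64 wells. At roughly $5 to $8 each, plus around $200 for a reference assay, expect $520 to $710, but confirm the facility's rate.

If that runs over, use single wells and repeat the finalists, or use qPCR if a rough ranking will do. Choose clones on titer and stability too, since GS copy number predicts productivity only loosely.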